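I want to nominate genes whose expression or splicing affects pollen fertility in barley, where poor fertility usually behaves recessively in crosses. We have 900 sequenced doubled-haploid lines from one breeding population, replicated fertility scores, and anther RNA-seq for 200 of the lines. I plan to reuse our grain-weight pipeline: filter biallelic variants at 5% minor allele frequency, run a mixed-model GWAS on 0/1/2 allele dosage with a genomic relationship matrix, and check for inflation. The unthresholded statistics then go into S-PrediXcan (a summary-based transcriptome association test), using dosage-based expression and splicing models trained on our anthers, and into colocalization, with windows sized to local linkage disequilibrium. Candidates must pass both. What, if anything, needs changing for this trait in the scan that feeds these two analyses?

The apparent difficulty is that an additive scan is being applied to a recessive trait. Recessiveness, however, describes the heterozygote, and doubled haploids are homozygous. Their dosages are 0 or 2, so additive and recessive codings differ only by scale and give the same test statistic. Recessive alleles are fully exposed, and there is no dominance term to estimate.

The same holds for the 200 lines with RNA-seq. Their expression and splicing models describe the same contrast between homozygotes as the fertility scan, so the dosage statistics are the appropriate input for S-PrediXcan and colocalization.

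The frequency filter could matter if poor fertility arose from rare harmful alleles. Here, 5% corresponds to 45 of the 900 lines and about ten of the 200 with expression data. Variants below that threshold would have too few carriers to support dependable expression models or colocalization, so relaxing it would add little to this nomination scheme.

Fertility scores may be more skewed than grain weight, but replication and at least 45 lines in each genotype class limit the influence of individual extreme scores. Relatedness within the breeding population is addressed by the relationship matrix and the inflation check. That matrix can absorb some signal from the tested region, which costs power but is neither specific to fertility nor a source of false candidates.

Long haplotypes could carry separate variants for expression and fertility. Both datasets come from the same population, so their linkage patterns should match, and the windows already follow local disequilibrium. Unthresholded statistics preserve the regional information both analyses require. Tightly linked genes may remain inseparable, and anther expression may sometimes be a consequence of pollen failure, but these limit proof of causation, whereas the aim is to nominate candidates.

Nothing in the scan needs changing for this trait. The grain-weight pipeline should be run as planned.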